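Three weeks after a local chemical lesion, a rat's orbitofrontal cortex may hold only a fifth of its usual serotonin. Come back after three months and the level can be normal, probably because the fibres have regrown. You'd never guess that the lesion had worked.

Now picture an oily drug formulation being digested in a beaker. Drug leaves the watery phase within minutes, possibly because digestion products swamp it, and much can return within the hour. In both cases there is a deep trough, and a latecomer misses it.

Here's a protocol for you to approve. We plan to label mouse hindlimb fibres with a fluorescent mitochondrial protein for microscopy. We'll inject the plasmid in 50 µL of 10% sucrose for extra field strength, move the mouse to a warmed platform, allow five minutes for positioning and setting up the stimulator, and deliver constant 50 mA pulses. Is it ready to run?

Notice that we push a tissue away from its resting state and trust it to stay there, although its surroundings will tend to pull it back. Our trough is in conductance, and our latecomer is the pulse. Probably because ions seep in and fluid spreads out, this trough is about 40% shallower after a minute and gone after five. We would get an ordinary field, perhaps a weaker one, and dimmer labelling.

And an extra early measurement won't rescue us, because we need to deliver the DNA during the trough. We must pulse immediately after injection. So position the mouse first. Measure baseline conductance, and arm the stimulator with double the baseline voltage available. Only then inject, preferably with the electrodes on the needle, and fire as soon as they are centred in the bolus.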